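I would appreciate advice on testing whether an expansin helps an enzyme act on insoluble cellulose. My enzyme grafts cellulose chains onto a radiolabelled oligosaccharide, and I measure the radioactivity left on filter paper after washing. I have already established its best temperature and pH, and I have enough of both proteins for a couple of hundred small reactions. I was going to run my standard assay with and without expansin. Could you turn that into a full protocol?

Your standard assay needs one major change, which is to repeat the comparison at several pH values. Enhancement can disappear where the enzyme works best, so your design risks a false negative. With hetero-trans-β-glucanase and the expansin EXLX1, expect little at the optimum of 5.5, most near 4.5 and some at 6–6.8. Evidence beyond that pair is lacking, so locate your own responsive range.

1. Select the optimum and values on either side that retain measurable activity, including the physiological pH. Verify them in scaled-up mixtures, as storage buffers shift pH.
2. At every value, set up triplicates with and without expansin, plus inactivated-enzyme blanks. Do this for untreated paper and for paper pretreated with 6 M NaOH.
3. Beforehand, follow incorporation for up to 24 hours to find an enzyme dose and duration that are linear at every pH.
4. Soak 20 mg of paper with 20 µL containing 0.4 µg expansin, or matched buffer.
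5. Add 10 µL containing enzyme, 1 kBq acceptor, 0.1% bovine serum albumin and 0.45 M sodium succinate, provided succinate suits your range. Incubate at 22°C.
6. Stop with formic acid. Wash in 6 M NaOH for 12 hours at 20°C and then one hour at 100°C, using alkali-resistant vessels and face protection. Rinse overnight in running water, dry and count.
7. Subtract the blanks and calculate rates. Give both the fold change and the absolute increase at each pH, because a small baseline makes a modest gain look large.
8. Where you see stimulation, compare 0, 0.4 and 0.8 µg expansin for a rising response, and confirm that expansin alone makes no product. Persistence in 16.7 mg/mL albumin argues against mere blocking of enzyme adsorption. If your enzyme accepts soluble xyloglucan or mixed-linkage glucan, an effect on cellulose accessibility should disappear with those donors.

A positive result will apply to these preparations in vitro, and will not establish cooperation in living walls.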